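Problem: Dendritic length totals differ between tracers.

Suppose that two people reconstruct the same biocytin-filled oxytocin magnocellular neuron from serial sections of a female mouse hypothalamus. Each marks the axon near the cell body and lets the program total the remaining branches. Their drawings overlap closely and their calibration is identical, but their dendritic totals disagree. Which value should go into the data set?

The axon was chosen near the cell body, and everything else became dendrite by default. The tracers may have excluded different fibers. Vasopressin magnocellular neurons in male rats can have several axon-like processes. That pattern is not established for mouse oxytocin cells, but it is a reason to check this one.

Compare which fiber each person marked. Then follow every process from the soma and proximal dendrites through adjacent sections at 100×. Look for a course toward the pituitary, a long run at steady diameter, or extensive thin, beaded branching. Use vesicular glutamate transporter 2 staining too, if available.

If two or more separate origins qualify without gaps, try reclassification first. Separate main axons, their collaterals and additional axon-like processes from ordinary dendrites, and hold other short, finely beaded processes as ambiguous. If only one qualifies, record one detected and have both tracers exclude it. If none qualifies or the trace breaks, record the number as unresolved.

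Recalculate from the agreed labels, and enter dendritic length both with and without the ambiguous processes.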